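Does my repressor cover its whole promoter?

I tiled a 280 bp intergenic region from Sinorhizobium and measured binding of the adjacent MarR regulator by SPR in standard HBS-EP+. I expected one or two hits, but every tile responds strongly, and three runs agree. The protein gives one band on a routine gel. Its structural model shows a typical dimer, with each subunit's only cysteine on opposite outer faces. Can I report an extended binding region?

Those outward-facing cysteines stand out, because your buffer has no reductant. They may be unable to reach each other, but each could bond to another dimer. The resulting multimers could put enough mass on every tile to hide a discrete operator. Such an artifact would repeat well, and a routine reducing gel would miss it.

Pre-reduce an aliquot, supplement both running and sample buffers with fresh 1 mM DTT, and rerun the tiles. Leave the protein concentration and salt alone and add no competitor, so that any difference has one explanation. If binding narrows to a few tiles, oxidation was probably masking your site. Trim and align those tiles, and use DTT from the outset in future.

Also run reduced, untreated and peroxide-treated samples on nonreducing SDS-PAGE, looking for larger species that reduction removes. This check matters because the behavior is known from just one protein, and multimers on the chip were inferred. If DTT makes no difference, examine electrostatics, aggregation and surface binding. You cannot yet claim an extended region.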